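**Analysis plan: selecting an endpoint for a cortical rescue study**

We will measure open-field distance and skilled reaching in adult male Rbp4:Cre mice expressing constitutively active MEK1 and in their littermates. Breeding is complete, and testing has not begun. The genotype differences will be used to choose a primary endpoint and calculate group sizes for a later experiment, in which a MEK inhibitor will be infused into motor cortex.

Collect reaching data in one 5-minute session per day after a 2-4 hour fast, with unrestricted feeding otherwise, identically across genotypes. Begin at two hours and inspect health daily, stopping for veterinary review if illness develops. Because the driver also acts in liver, mutants develop liver enlargement, and standard mild restriction risks illness and death.

Do not base group sizes on open-field distance. Reduced activity may be systemic, in which case cortical treatment might never correct it. That possibility remains untested, so distance stays secondary unless brain-restricted MEK1 activation reproduces the reduction.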